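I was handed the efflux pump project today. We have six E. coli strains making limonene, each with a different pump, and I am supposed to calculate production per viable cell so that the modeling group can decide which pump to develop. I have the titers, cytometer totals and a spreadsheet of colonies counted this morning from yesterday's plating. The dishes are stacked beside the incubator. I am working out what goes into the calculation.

Dividing by this morning's counts could make a slowly recovering strain look wonderfully productive, simply because its survivors have not appeared yet. Stressed producers can add colonies for around five days, each strain at its own pace, and my slowest might be the most viable. I will keep the dishes moist at room temperature and mark additions daily until all six show none for two consecutive days. Five days is only a rough, lightly tested allowance. Then I will divide titers by final CFU/mL and list recovery times separately.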